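## Mouse trachea keeps beating in two salts and glucose

Freshly dissected mouse trachea keeps its ciliary beat frequency up for 12 hours in warm sodium chloride, potassium chloride and glucose, comparably to serum-supplemented medium. For frequency measurements, complete medium therefore adds needless expense and undefined ingredients. Plain saline is too little, because beating stops within six hours when warm.

Adding potassium keeps cells beating, with normal frequency and flow for two hours. Adding glucose prevents the slower beat otherwise evident by six hours. Glucose probably acts as fuel, though that isn't established. No added calcium, magnesium or buffer is needed in a small, warm, static bath. The tissue may supply these itself, so large baths, perfusion or heavy washing might require them.

## Preparing and using the bath

1. Per liter, dissolve 8.77 g NaCl (150 mM) and 0.309 g KCl (4.15 mM).
2. For sessions beyond two hours, include 1.80 g anhydrous D-glucose (10 mM).
3. Dissect in the bath too. Cold plain saline immediately costs about 40% of beating cells.
4. Hold tissue at 37.5 °C without added CO₂, and image at that temperature in about 100 µL.
5. Compare treatments with time-matched untreated tissue from the same animal. With glucose, expect frequency to rise by roughly a third over six to twelve hours. It also rises in complete medium, and the cause is unknown.

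Damaged tissue can retain scattered cells that beat at normal rates yet move no fluid. A workable safeguard is to count beating cells and track 1 µm beads for ten seconds at 30 frames per second.

## Checking other uses

Evidence for the glucose recipe is preliminary and covers only frequency in warm-stored mouse trachea, not flow, viability, drug responses, perfusion, repeated imaging, longer sessions, or human or cultured cells.

For these uses, split several specimens between the recipe and L-15 with 10% fetal bovine serum. Measure frequency, beating cells, flow and your intended readout before and after a full session. If both halves stay healthy and match, keep the recipe. If it performs consistently worse, use complete medium. This catches large shortfalls, but not their cause.

## Choosing a bath

If you must refrigerate for six to twelve hours, use L-15 with serum, which preserves motility where glucose-free salts do not. Growing epithelium requires complete medium, and experiments needing defined calcium or controlled pH require a buffered solution with specified calcium. Measure flow early, since it slows by twelve hours even in warm complete medium.

For mouse tracheal beat frequency within twelve hours, use the warm, static two-salt bath, including glucose whenever the session exceeds two hours.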